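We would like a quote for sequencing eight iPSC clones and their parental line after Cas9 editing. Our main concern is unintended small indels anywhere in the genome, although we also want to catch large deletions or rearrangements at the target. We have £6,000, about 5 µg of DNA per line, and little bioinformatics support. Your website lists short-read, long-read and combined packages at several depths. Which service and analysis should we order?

Order PCR-free short-read whole-genome sequencing at 30× (2 × 150 bp) for all nine lines, with analysis comparing each clone against the parent. Short reads are the most economical way to find small indels genome-wide, and at this depth they also reveal most large deletions and rearrangements at the target. About 1 µg per line is normally enough.

Your budget allows roughly £665 per line, which is usually realistic, subject to a formal quote including analysis and any VAT. That quote should cover the following:

1. Indels and single-base changes should be called with a somatic caller such as Strelka2 or Mutect2, using the parent as the matched normal to remove pre-existing variants.
2. New variants should be annotated for gene effects and compared with predicted off-target sites. Clones commonly carry hundreds of substitutions and some indels from culture alone, so this helps identify those due to Cas9.
3. Structural variant and copy number analysis should include loss of heterozygosity around the target, integration of any plasmid or donor, and common iPSC changes such as 20q11.21 gain.
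4. You should receive a written report for each clone, with manual review of both target alleles, as well as the BAM and VCF files.

If money remains, add long-read sequencing of a 5 to 10 kb amplicon across the cut site to resolve complex alleles. It must be read alongside genome coverage, because a deletion that removes a primer site can make a clone look homozygous. Taking the parent to 60× is the next most useful extra.

Whole-genome long reads or the combined package would probably exceed your budget for nine lines. They are best reserved for a clone with a large knock-in or an unresolved rearrangement, so keep your spare DNA and avoid vortexing it.

With your order, please send the guide sequences, Cas9 variant, delivery method and any donor or plasmid maps. Use parental DNA from as close as possible to the passage you edited.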